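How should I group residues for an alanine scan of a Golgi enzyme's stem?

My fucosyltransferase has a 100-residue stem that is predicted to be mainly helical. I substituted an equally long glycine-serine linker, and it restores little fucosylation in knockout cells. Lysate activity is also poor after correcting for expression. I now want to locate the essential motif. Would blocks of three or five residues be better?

Hold off on the scan, because there may be no essential motif. A hundred helical residues span about 150 Å, while your linker can extend to about 350 Å, so you haven't controlled for length. Excess length can cost activity, as can too little.

First compare linkers of roughly 6, 55 and 100 residues with wild type. The middle one is the best bet, though only a rule of thumb. If your strongest construct rescues fully, activity needs no stem motif in this assay. If it doesn't, test neighboring lengths before mapping anything.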